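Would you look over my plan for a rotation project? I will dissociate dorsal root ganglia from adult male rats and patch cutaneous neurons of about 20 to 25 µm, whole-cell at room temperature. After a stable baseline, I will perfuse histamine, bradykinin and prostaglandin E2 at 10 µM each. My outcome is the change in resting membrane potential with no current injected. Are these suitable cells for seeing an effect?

Yes, they are suitable. Small neurons give a weak signal when the outcome is the minimum added sodium conductance for repetitive spiking, which these mediators lower much more in cells above 30 µm. You are measuring resting potential, and the cocktail depolarises both size classes, so you have no reason to switch.

Record each cell's resting voltage before and during perfusion, subtract the baseline, and compare the change with solvent applied for the same time. Go ahead with the small cells you planned to use.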